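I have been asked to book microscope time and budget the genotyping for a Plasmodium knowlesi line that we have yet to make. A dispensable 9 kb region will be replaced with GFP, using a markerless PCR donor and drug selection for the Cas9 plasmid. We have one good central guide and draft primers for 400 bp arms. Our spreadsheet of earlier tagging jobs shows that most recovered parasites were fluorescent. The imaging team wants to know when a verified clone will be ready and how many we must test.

The edited fraction in selected P. knowlesi falls only gradually as the arms move kilobases from the cut, and longer arms win back much of the loss. My budget therefore depends on those draft primers.

Our arms will sit about 4.5 kb out, so the tagging records are too optimistic. At 400 bp I should plan on roughly one edited parasite in seven, whereas 800 bp should give about half. I will redesign for at least 800 bp and keep the single guide.

For a 95% chance of one positive, I need ln(0.05)/ln(1 − p) clones, where p is the edited fraction. The redesign cuts that from about twenty to five. I will budget for twelve, each tested for both junctions and loss of the region.

Recovery to 1% parasitaemia should take two to three weeks, with cloning and genotyping on top. These estimates rest on little evidence, so the microscope booking stays provisional until I have counted green parasites in the recovered culture. Counting earlier would include unintegrated donor.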